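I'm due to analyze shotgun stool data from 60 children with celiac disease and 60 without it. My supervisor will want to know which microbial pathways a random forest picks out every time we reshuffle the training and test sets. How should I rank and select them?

Most people would reach for SHAP. But with gut profiles, keeping only what clears the knee in every split leaves fewer pathways that way than with Gini importance, possibly none, while AUC looks just as good.

I'll average Gini over 20 forests in each of ten 80/20 splits, cut at each knee, and take the overlap. Labs don't all agree here, so I'll count SHAP's overlap from those forests too, at its knee and at matching list length. Unless that overturns Gini's advantage, my supervisor gets the Gini list.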